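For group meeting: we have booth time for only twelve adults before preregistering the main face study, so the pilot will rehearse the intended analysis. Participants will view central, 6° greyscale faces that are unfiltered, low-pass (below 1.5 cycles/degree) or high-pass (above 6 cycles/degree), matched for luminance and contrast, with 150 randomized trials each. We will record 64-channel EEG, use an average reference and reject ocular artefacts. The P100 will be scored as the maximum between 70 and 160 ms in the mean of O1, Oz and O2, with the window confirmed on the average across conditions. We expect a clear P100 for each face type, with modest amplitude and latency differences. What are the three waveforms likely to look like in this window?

The score registers the most positive voltage between 70 and 160 ms. That voltage sums overlapping components, and a maximum exists whether or not a P100 does.

Noise should be manageable: with 15 µV of background activity, 150 trials leave roughly 1.2 µV per participant. Randomization balances fatigue, and artefact rejection handles blinks. Matching luminance and contrast, however, does not make the cortical responses alike in shape.

Unfiltered and low-pass faces both contain coarse structure, which drives the early occipital positivity strongly. Both should show a clear P100 at about 100 to 120 ms, then fall towards the N170.

High-pass faces contain only detail finer than 36 cycles per face. Fine central patterns favour an early negativity from primary visual cortex, largest near Oz, while evoking a weaker, later positivity. At these frequencies, the negativity can peak around 90 to 120 ms, just where the P100 is expected. O1 and O2 lie close enough to share it, and an average reference will not remove such a focal signal. A lateral positivity could therefore be present yet cancelled at the scored electrodes.

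The algorithm would then select a late rebound, a window edge or noise, and report a different component as a small or shifted P100. Confirming the window on the average across conditions could conceal this, because the two positive waveforms would dominate.

The likely picture is thus two similar, clear P100s and a high-pass waveform that is flat or negative near 100 ms, possibly turning positive later, although results for high-pass faces differ between labs, with some finding an earlier or larger P100. The pilot should inspect each condition's waveform and scalp map before any peak scoring. If the high-pass P100 is missing, the preregistration should use signed mean amplitude in a narrower fixed window, comparing latencies only between conditions with a true peak.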